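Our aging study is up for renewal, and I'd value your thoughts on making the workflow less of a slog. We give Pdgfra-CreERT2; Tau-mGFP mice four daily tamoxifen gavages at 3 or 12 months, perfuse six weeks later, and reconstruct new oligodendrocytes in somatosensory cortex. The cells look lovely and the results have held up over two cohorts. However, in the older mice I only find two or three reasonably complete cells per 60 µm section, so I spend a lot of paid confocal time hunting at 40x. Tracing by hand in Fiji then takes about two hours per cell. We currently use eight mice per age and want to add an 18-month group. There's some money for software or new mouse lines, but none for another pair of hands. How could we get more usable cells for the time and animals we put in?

I'd switch to thicker, cleared sections. A cortical oligodendrocyte's arbor spans well over 100 µm, so 60 µm sections cut through most of your cells.

1. Pilot 250 to 300 µm vibratome slices with aqueous index matching, such as RIMS. Allow three to five days per antibody, and check central staining, objective working distance and any change in tissue size.

2. Stop hunting at 40x. Tile at 10x, on a cheaper widefield if possible, then queue confocal stacks at those coordinates, unattended and off peak. Select cells by a fixed rule to avoid favoring small, bright ones.

3. Try semi-automated tracing in Fiji's free SNT plugin. Buy Imaris or Neurolucida 360 only if a trial on previously traced cells saves time after corrections.

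4. If you mainly need sheath length and number, skip the connecting processes. Count every sheath, but measure a random 15 to 20 per cell.

Keep your mouse lines, since a replacement means revalidation and over 18 months' wait. The high-efficiency Kang Pdgfra-CreER driver may look tempting, but with Tau-mGFP it can give widespread, seemingly nonspecific labeling that hides individual cells. I'd also keep eight mice per age, adding two or three at 18 months for attrition. Resample your existing data to see how few cells per mouse give a stable result.

Expect fewer new cells at 18 months, so bank both hemispheres. Run younger groups alongside them, because thicker slices retain longer sheaths and won't compare directly with your old measurements.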